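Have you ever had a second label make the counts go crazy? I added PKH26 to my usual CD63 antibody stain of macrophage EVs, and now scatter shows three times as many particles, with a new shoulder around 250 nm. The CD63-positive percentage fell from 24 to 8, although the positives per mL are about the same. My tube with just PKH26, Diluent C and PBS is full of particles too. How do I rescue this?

The extra particles are almost certainly PKH26 aggregates, a well-known problem that your dye-only tube reproduces. The dye forms EV-sized particles, especially when it meets salt. Your numbers fit, too: tripling the total turns 24% into 8% with no change in positives per mL, so the CD63 stain is still working.

From this run, keep the CD63-positive concentration, noting the dye background, and take total counts, sizes and percentages from an aliquot without PKH26. I wouldn't subtract the dye-only tube or gate out the shoulder, because aggregation changes when EVs and protein are present, and the aggregates overlap real vesicles in size.

For the next run, the simplest fix is to drop PKH26. If you want broader EV coverage, add CD9 and CD81 antibodies in a second color. If you need a label independent of tetraspanins, try CFSE, starting around 20 to 40 µM for one to two hours at 37 °C, then remove free dye by size exclusion. Use CellTrace Far Red if your CD63 antibody is green. For a membrane stain specifically, MemGlow dyes at tens of nanomolar tend to aggregate less, though they also label lipoproteins.

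If you must keep PKH26, titrate down from about 2 µM to 0.1 µM, dilute it in Diluent C immediately before use, and carry over as little PBS as possible with the EVs. Skip quenching with serum or BSA, which can add labeled particles. Then separate the EVs on an iodixanol or sucrose gradient, expecting substantial losses. Pelleting brings aggregates down with the EVs, and size exclusion tends to elute them together.

To check whichever method you choose, run unstained EVs, antibody-stained EVs, dual-stained EVs and dye alone through identical processing. You want the dye-only tube near buffer background, the shoulder gone and CD63 back near 24%. Don't rely on detergent lysis here, because it can dissolve dye aggregates as well as vesicles.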